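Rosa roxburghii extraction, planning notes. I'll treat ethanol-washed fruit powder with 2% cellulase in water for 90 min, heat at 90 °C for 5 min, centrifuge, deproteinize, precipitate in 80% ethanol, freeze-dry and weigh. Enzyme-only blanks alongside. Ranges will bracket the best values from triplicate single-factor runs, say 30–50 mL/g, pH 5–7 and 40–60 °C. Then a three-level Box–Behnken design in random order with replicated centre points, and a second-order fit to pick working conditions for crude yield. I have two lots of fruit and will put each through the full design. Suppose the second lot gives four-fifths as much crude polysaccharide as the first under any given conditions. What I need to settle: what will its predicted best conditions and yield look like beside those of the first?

Your balance responds to everything that survives deproteinization, precipitates in 80% ethanol and remains after drying. That includes pectin and other polysaccharides, along with some protein, salts and bound phenolics. The ethanol wash should remove most free sugars and ascorbate, and the remaining impurities are legitimately part of a crude yield.

The contribution I would think about most is the cellulase preparation. Even if the fruit released no polysaccharide, enzyme protein and any carbohydrate carrier could leave a weighable pellet. If the 2% is based on liquid volume, that mass could be substantial and would rise with the liquid-to-solid ratio, pulling the apparent optimum upwards. Your enzyme-only blanks measure this, however. Matched to the dose and conditions and subtracted, they should leave too little error to reshape the surface.

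The other question is whether the fitted optimum could wander between lots. Multiplying every response by 0.8 multiplies every coefficient of the quadratic by 0.8, and that factor cancels when you solve for the maximum. The same holds if the best point lies on a boundary. Weighing and recovery noise could move the estimate noticeably along a flat ridge, but those settings would give almost the same yield. Bracketing the single-factor peaks makes useful curvature likely, and your centre points will show how it compares with the noise.

You should therefore expect the same best liquid-to-solid ratio, pH and temperature for both lots, within fitting error, with the second lot's predicted yield at four-fifths of the first. For example, a maximum of 10% in the first would become 8% in the second. The surface will have the same shape with its height scaled down, and one set of working conditions will serve both lots.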